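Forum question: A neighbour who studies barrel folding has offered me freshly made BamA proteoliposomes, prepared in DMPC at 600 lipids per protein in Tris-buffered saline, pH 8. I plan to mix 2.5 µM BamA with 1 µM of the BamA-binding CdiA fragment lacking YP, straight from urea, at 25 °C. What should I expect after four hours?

Best answer: Materials made for one of a protein's activities can be unsuitable for another, so it is worth reading the recipe. The trouble arises when the lipid permits folding but not CdiA's reaction, which probably involves self-insertion. E. coli polar extract is such a lipid, and gives no detectable cleavage.

Your neighbour's vesicles are DMPC, though, which is the best known lipid for this fragment, and your temperature and concentrations are the established ones. Use them as they are. Expect over 70% cleavage, with roughly a tenth in the ordinary empty-liposome control. Blot for an N-terminal tag and divide the cleaved signal by the sum of cleaved and uncleaved.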